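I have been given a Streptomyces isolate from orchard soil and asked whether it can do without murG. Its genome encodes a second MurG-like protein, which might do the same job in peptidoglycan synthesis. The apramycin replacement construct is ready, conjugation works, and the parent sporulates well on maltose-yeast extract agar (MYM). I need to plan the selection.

MYM is tempting, but a wall mutant can fail to emerge on agar that later supports it perfectly well, even with a backup enzyme. Empty plates could make me wrongly call murG essential. I will select on L-phase medium (LPMA), containing 20% sucrose, and stay there through restreaking, because the gene is lost only at the second crossover. Once PCR shows no intact copy, I will move the mutants promptly to MYM to judge growth. The evidence comes only from murG in Kitasatospora viridifaciens, so I will select on MYM in parallel to check.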